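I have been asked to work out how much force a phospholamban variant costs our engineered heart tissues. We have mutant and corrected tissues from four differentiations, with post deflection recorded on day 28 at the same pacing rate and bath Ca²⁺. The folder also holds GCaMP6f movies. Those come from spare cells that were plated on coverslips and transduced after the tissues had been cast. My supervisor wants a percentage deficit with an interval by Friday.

The GCaMP6f went only into the coverslip cells, so the tissues that bent the posts never expressed it.

That matters because the sensor binds Ca²⁺ for as long as it is present. Over weeks it can relieve stress in a Ca²⁺-handling mutant while slightly weakening its control, making the force gap look too small even at matched expression. Had these tissues carried it, I would want untransduced and empty-vector tissues of both genotypes before quoting the mutation's cost. Here the force data already come from untransduced tissues, and the ordinary comparison answers the question.

I will convert deflection to force using the post stiffness, calculate R = mean mutant force / mean corrected force, and report 100 × (1 − R) as the percentage deficit. For the interval I will analyze log force by genotype, accounting for differentiation batch, and transform back. I will plot the absolute forces by batch beside the estimate and label the movies as coming from separate cultures. Friday's number needs no new tissues.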